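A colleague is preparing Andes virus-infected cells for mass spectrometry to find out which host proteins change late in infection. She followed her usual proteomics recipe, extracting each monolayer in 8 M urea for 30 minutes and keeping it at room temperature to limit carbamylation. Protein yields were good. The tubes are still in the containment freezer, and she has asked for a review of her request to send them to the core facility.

Keep the tubes in containment until this exact extraction has passed an infectivity test on infected cells. Urea unfolds proteins well, but hantavirus can survive it in cell lysates. Switching to unheated 1% SDS would be no remedy, since that leaves monolayers infectious despite working on free virions. Denaturing power and tests on virus stock are both poor guides.

She should ask whether the facility can clean up samples lysed for 30 minutes in 0.5% NP-40. This gentler treatment can bring infectivity below detection, although support for it is limited.

Whichever buffer she picks, she should treat replicates at her greatest cell load and lowest volume, then dilute and ultrafilter twice at 100 kDa. The retained material goes onto fresh cells for at least 7–9 days, preferably with further passages, and the supernatant goes into an immunostained plaque assay. Identically processed saline-treated infected cells must yield virus, as must processed uninfected lysate given a small spike. One positive treated replicate disqualifies the buffer. A clean result goes to the biosafety officer for approval.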